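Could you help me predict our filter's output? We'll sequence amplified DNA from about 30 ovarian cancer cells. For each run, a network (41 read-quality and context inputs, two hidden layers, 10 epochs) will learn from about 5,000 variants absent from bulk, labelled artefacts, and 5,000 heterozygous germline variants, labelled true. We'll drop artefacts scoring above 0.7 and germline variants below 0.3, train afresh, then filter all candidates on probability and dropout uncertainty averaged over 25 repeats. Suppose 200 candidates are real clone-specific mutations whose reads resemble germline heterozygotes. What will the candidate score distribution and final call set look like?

Expect a strongly bimodal distribution, with a large artefact peak near zero, a small peak near one containing most of the 200 real mutations, and relatively few candidates between. The final set should retain most of those 200, plus any artefacts whose reads are indistinguishable from true heterozygotes.

The real mutations do enter training with the wrong label, so could the network learn to reject them? It would need either a feature separating them from germline variants or enough training to memorise them individually. By your premise, their reads look germline. Even if all 200 land in one training set, they share that region of feature space with about 5,000 examples labelled true, so the best-fitting score there is roughly 5,000/5,200, or 0.96. A small network trained for ten epochs will learn that broad pattern with little opportunity to memorise the exceptions.

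They should therefore score well above 0.7 in the first pass and be removed from the artefact training set, while remaining candidates. The fresh network then sees cleaner labels and should score them higher still. Averaging over 25 repeats smooths out occasional poor fits, and their dropout uncertainty should be low because they lie among abundant, consistently labelled examples. The uncertainty filter will mainly remove intermediate candidates, and the few real mutations lost will tend to have low coverage or skewed allele balance.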